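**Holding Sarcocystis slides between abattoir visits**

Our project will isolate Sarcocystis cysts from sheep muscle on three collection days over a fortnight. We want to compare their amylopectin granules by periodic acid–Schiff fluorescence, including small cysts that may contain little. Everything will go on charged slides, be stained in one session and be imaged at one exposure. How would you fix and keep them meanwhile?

**Best answer**

You need faint signals to remain measurable after preservation. Whenever that is so, the preservative becomes part of the assay, because it can alter the staining response as well as hold the target in place. Choosing it by what retains a chemically similar substance addresses only half of that.

You'll probably be advised to use alcohol, as for glycogen. But glycogen can wash out in water, whereas amylopectin is insoluble, like starch. In the related parasite Toxoplasma, fixing and storing cysts in methanol at −20 °C actually mutes the fluorescence, while leaving relative trends. The evidence is qualitative and the cause unknown, so for Sarcocystis this is a suspicion. If it carries over, your faintest cysts could be scored as empty.

Start from the treatment that gives strong signal in Toxoplasma: 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, followed by storage in PBS at 4 °C. Before collecting in earnest, divide one isolate between that and methanol, and image both with identical settings. Also compare brief storage in PBS with a full fortnight, since its limit isn't known. If the buffer slides are at least as bright and hold their signal, use that method on all three days.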